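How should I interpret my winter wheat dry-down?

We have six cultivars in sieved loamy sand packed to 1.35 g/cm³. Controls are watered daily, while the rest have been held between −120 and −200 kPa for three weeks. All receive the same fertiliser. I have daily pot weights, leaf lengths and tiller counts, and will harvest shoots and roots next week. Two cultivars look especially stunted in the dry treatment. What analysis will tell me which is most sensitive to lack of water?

Accepted answer: Stunting alone cannot tell you, because your treatment probably changed soil strength too. Loose loamy sand can rise from about 0.3 MPa resistance when wet to 1 MPa near −200 kPa. Just 0.75 MPa shortens wheat leaves and can remove a quarter to a half of the tillers, even with abundant water and nitrate. Your ranking may largely reflect how shoots respond to impeded roots.

1. Before harvest, measure wet and dry pots with a penetrometer fitted with a 2 mm, 30° cone. Use spare pots to calibrate resistance and matric potential against water content. Your weights then give the history of both stresses, including earlier drying under bigger plants.

2. Wash out the roots and measure length and diameter. Thickening of a tenth or two in dry pots points to impedance, whereas water stress tends to thin roots or leave them alone. Keep nitrate equal, since it also raises diameter.

3. Fit T = a + bS + cR, with T as final daily transpiration, S as shoot dry mass and R as root length density. Then add watering treatment. If size explains most of the variation and treatment adds little, water supply was probably secondary. Treat this as support only, because treatment also affects size.

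4. Most importantly, impose impedance without drying. Stand sand columns in nutrient solution, keeping the water table 30 cm below the surface, and grow all six cultivars. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, against 0.2 MPa under foam dummies. Compare stressed-to-control ratios and rankings with your pots, as absolute biomass may differ tenfold. Agreement implicates impedance.

Until then, report sensitivity to moderate drying, with water shortage unproven. Support for this approach is indirect and narrow, and cultivar agreement applies to young plants' leaf length, not tillering or yield. Water may dominate if roots are sparse or drying becomes severe.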